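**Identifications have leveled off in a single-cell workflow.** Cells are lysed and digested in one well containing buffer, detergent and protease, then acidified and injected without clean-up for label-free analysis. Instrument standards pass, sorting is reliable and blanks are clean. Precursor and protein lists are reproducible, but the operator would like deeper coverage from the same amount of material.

**Likely cause.** Count the cysteine-containing precursors. If there are almost none, disulfides and oxidation are probably hiding them, and instrument tuning will not bring them back.

**Remedy.** Include fresh DTT (dithiothreitol) in the master mix, with 1 mM as a starting value, and do not alkylate. Immediately after digestion, lower the pH to about 2 to slow reoxidation, then hold the samples cold. Disable fixed carbamidomethylation so that the software looks for free cysteine. Use trypsin and Lys-C together for more complete digestion. As little as 0.01% dodecyl maltoside can maintain recovery.

**Verification.** Outcomes differ among labs, so run a DTT series that includes zero, using comparable cells and no match-between-runs. Select the lowest dose at which cysteine identifications plateau without harming totals or cleavage. If they remain absent, recheck the search and then replace the DTT. If they drop in later injections, examine acidity and queue time.

**Exceptions.** Alkylate peptides that will return to neutral or basic pH. Leave DTT out when native disulfides are the subject.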